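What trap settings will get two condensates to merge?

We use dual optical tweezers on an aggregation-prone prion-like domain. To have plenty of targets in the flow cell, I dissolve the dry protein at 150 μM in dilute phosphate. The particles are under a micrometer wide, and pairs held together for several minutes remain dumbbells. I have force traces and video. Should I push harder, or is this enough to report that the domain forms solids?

Reporting solids now could mistake an effect of your loading concentration for a general property of the protein. Sticky domains dissolved at high concentration can get stuck as small droplets that adhere, although they fuse when less protein is present. Traps bring them into contact but do not remove that problem.

Mix some sample with an equal volume of the same buffer and observe it for several minutes. It may develop bigger droplets and turn cloudier, which is also why weak scattering cannot tell you that you are close to saturation. Fusion may need a further reduction.

Next, find the lowest loading that yields droplets and work upward by doubling. Equalize the final pH, because more powder carries more residual acid. Trap pairs at the same sample age and laser power, and pick the loading by diameter and the share of pairs that merge. Expect a narrow useful range.

Follow thioflavin T fluorescence alongside, and take your traces before it rises. This behavior is not established for every domain, so let your own series decide.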